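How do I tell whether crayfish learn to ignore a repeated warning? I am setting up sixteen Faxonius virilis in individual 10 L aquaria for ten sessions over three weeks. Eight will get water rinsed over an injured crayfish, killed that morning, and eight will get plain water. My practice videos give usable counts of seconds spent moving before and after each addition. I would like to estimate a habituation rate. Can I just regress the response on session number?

You can fit that slope, but fix the stimulus first. With a new donor each morning, a weak response in session eight could reflect either habituation or that donor. Use one pool for the whole experiment. Although the cue is reported to decay within hours when left standing, promptly frozen rinse remains active for around a month, so three donors can replace your ten.

1. Take three donors, with both sexes represented. Chill them for ten minutes, then kill them by midline splitting without chemical anesthetic.
2. Section both claw palms and three abdominal joints. Wash both faces of each cut with 10 mL of water apiece.
3. Filter and mix the resulting 300 mL. Immediately put twelve 25 mL tubes at −20°C, giving you two spares.
4. For each session, thaw one tube and make it up to 250 mL. Finish within about 3.5 hours and throw out the remainder. Even a hundredfold dilution generally works, so tenfold leaves a margin.
5. Record five minutes before and five minutes after releasing 20 mL within about 5 cm of the crayfish. Supply food odor before both periods, and require 30 seconds or more of baseline movement.
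6. Calculate (after − before)/before for time moving. Fit treatment, session and their interaction, allowing for repeated measures on each animal. Habituation predicts that cue scores rise toward water scores.

Fading stock would produce that same pattern. Labs have had mixed success with frozen cue, and a strong dose can conceal partial loss of potency. Therefore, check the thawed batch against water in previously unexposed crayfish across the three weeks, using each day's extra doses. If newcomers still slow down while your regulars stop responding, habituation is the better explanation. Keep to your schedule, because storage beyond about a month is untested, as is refreezing.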